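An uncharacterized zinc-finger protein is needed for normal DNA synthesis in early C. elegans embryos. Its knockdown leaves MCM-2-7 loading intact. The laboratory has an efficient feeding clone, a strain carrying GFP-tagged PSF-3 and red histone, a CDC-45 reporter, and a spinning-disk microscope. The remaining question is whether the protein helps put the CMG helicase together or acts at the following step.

Most people would trap CMG with npl-4 RNAi and look for its loss at mitosis. But that signal requires CMG both to form and to last, and depleting an activator can also remove it.

A better test follows from the order of events. After meiosis II, GINS and CDC-45 join MCM on condensed chromosomes. Activation starts unwinding, and unwinding drives decondensation. Blocking either step must therefore prolong condensation, but only a block after assembly leaves GINS on those chromosomes.

So knock down the zinc-finger protein alone, and image the maternal chromosomes beside the polar body from meiotic exit until they decondense. Record the time taken and the ratio of chromosomal to nucleoplasmic PSF-3. Calibrate both with untreated, cdc-45 RNAi and mcm-10 deletion embryos, which represent normal initiation, no assembly and slow activation.

Delay without enrichment implies failed assembly if nuclear PSF-3 is normal. Delay with lasting enrichment points to activation, which you should support by finding CDC-45 there too. No delay is inconclusive, since residual protein or redundancy could mask a role.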